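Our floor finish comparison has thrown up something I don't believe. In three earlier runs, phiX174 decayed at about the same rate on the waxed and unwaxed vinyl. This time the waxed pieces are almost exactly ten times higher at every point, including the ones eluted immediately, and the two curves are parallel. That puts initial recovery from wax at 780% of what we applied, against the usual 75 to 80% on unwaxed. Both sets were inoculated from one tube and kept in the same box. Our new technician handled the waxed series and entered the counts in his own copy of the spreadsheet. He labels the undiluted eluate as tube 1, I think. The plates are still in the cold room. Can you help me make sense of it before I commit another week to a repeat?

This is almost certainly a dilution numbering error, so hold off on the repeat. If his tube 1 is undiluted but the spreadsheet reads it as the first tenfold dilution, every titer comes out ten times too high. Correcting that turns 780% into 78%, right in your usual range. A protective wax would change the slope, and could not return more phage than you applied.

Ask him to walk you through his labeling, then pull the time zero plates for both surfaces and calculate the titers by hand. If this is the cause, his tube 4 plate will have about as many plaques as the unwaxed 1:1,000 plate. Check a late time point too, and photograph the plates with their labels.

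If his numbering turns out to match yours, enter the same counts in both spreadsheets. Look for an altered formula or volume, such as 0.01 mL plated instead of 0.1 mL. Only if the sheets also agree would I go back to the bench, and then just for a side by side time zero elution, watching the inoculum and dilution volumes.

Once you have confirmed the error, correct the dilutions, keep the original with a dated note, and count this as a fourth run showing similar decay. Then move everyone to one protected sheet and label tubes by exponent, with undiluted as 0.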